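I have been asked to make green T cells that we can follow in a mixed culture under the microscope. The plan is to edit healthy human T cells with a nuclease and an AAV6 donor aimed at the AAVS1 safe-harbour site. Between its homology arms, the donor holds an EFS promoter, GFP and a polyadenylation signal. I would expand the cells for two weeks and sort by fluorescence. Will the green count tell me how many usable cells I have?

EFS-driven GFP in T cells reminds me of a problem in gene repair. When that cassette follows a promoterless SAP coding sequence at SH2D1A, about half of a SAP-deficient patient's T cells turn green without regaining SAP. The count misleads there because the wanted product is a second protein that depends on the native promoter.

What does my insert have to produce? It only has to make GFP. I have no accompanying coding sequence and no missing protein to replace. A cell is useful to me if it is alive and green, and the sorter measures those things directly. Whatever causes the SAP failure, there is nothing equivalent to fail in my donor, so I have no reason to add a protein stain or rebuild it.

I'll edit and expand the cells as planned, set the gate using unedited cells, and collect live single green cells. I'll take that count as my usable yield and set up the mixed cultures.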